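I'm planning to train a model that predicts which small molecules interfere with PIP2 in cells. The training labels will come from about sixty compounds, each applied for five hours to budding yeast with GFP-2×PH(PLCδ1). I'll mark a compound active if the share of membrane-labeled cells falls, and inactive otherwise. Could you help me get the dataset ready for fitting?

Secure the inactive labels first, because the model will learn their mistakes. Your rule would put neomycin in that class. In YPH499, it fails to clear this probe from normal membranes at 5 mg/mL over five hours, yet reduces labeling when PIP2 is already low. Some of your compounds may do the same, though that needs testing.

Rerun every apparent negative in reporter cells carrying inducible myristoylated p110α, beside a kinase-dead strain. Take raffinose cultures into 2% galactose for five hours with compound, vehicle, or that neomycin dose. Use propidium iodide to score with and without dead cells. Your response variable is the vehicle percentage minus the treated percentage, within each strain.

Accept a negative only if neomycin worked and the compound allowed induction. Also avoid naming any class "PIP2 sequesterers," as a response might instead reflect leaky or fragile cells.

Then fit the model to three live-cell labels: responds without sensitization, responds only with sensitization, and no detectable displacement.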